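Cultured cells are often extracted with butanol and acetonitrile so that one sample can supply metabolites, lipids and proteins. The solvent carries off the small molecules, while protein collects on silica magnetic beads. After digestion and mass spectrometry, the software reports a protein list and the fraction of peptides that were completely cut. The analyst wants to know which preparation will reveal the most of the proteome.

A protein is identified only if its peptides leave the beads. The fully cleaved fraction equals fully cleaved peptides divided by all identified peptides, so protein that stays aggregated enters neither term. It follows that the fewest missed cleavages can accompany the fewest proteins, as happens with standard trypsin overnight at room temperature.

Therefore, rank digests by identifications. Use heat-stable rapid trypsin at 60 °C, at 1:10 enzyme:protein for 40 minutes or 1:25 for 60, and expect roughly a quarter more proteins. The evidence is limited, so confirm this at equal protein input.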